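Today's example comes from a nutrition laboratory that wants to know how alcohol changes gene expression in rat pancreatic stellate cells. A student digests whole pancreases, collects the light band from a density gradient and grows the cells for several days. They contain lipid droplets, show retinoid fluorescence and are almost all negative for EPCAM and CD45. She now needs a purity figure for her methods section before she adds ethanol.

She cannot give one yet, because she also digested the organ's mesothelial covering. In mice, mesothelium can make up roughly a third of a preparation that passes all these checks. That estimate rests on little evidence, and she must measure the fraction in rats herself.

For mouse cells, the procedure is to take an aliquot on treatment day, co-stain for mesothelial GPM6A and fibroblast SCA1, and count each against all nuclei. You also run qPCR for the mesothelial genes Msln and Upk1b and the fibroblast gene Dpt. If mesothelium is appreciable, you sort retinoid-positive, F4/80-negative, SCA1-positive cells and test again.

Our student should borrow that reasoning without assuming that the mouse SCA1 gate works in rats. She can measure Msln, Upk1b and Dpt with rat primers, then count GPM6A-positive cells after confirming that her antibody labels the surface of a rat pancreas section. If she finds a mixture, she needs a sorting marker validated in rats. Otherwise, an apparent ethanol response could simply reflect one population outlasting the other.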